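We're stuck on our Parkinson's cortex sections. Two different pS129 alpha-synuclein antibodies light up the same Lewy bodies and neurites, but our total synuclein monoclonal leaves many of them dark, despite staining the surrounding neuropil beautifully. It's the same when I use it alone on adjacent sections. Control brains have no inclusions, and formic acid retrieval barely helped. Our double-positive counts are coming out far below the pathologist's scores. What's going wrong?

Your total monoclonal probably can't see its epitope in the inclusions. Two agreeing pS129 antibodies make those inclusions credible, so look up the clone's binding site:

- C-terminal epitopes can be lost through truncation or blocked by modifications, including S129 phosphorylation itself. If alkaline phosphatase pretreatment restores staining, phosphorylation is responsible.
- N-terminal or NAC epitopes can be buried in fibrils, although the poor response to formic acid makes this less likely.

I'd compare two antibodies against other regions on adjacent sections, including one established for Lewy pathology, such as Syn-1 (clone 42, residues 91 to 99), using citrate heat retrieval plus formic acid. The aggregate-preferring 5G4 is a good fallback.

Meanwhile, count pS129-positive inclusions with appropriate morphology without requiring double positivity, and compare those with the pathologist's scores.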